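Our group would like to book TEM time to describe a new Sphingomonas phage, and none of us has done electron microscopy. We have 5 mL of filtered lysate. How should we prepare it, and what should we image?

Ask the facility for negative staining, which staff can usually teach in one session.

1. Titer the lysate, aiming for at least 10^9 PFU/mL.
2. Pellet 1 mL at about 20,000 × g for an hour at 4°C. Let it resuspend overnight in 50 to 100 µL of SM buffer, without vortexing.
3. Put 5 µL on a glow-discharged, carbon-coated grid for a minute, then rinse twice with water.
4. Stain with 2% uranyl acetate for 30 seconds, blot and dry. Let staff handle this toxic, mildly radioactive stain.

Take overviews, then photograph at least 20 intact particles at roughly 50,000 to 100,000× with scale bars. Measure head diameter and whole tail length and width, noting any sheath or fibers. Before averaging, look for separate size groups, since even plaque-purified stocks can hold two phages. If you see two that sheath contraction doesn't explain, sequence that lysate to check. Bring unspun lysate too, in case pelleting damages the particles.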